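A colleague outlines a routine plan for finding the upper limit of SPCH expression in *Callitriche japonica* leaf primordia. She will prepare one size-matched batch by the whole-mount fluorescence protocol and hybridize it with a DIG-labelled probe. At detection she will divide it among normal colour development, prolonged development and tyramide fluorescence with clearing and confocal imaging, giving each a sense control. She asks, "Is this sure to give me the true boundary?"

The plan is right, and it will settle whether detection affects your boundary. It cannot guarantee the true limit, because fluorescence can miss expression too.

The comparison is worth the effort. In these primordia, colour shows SPCH only at the very base, whereas fluorescence also shows apical cells within the MUTE domain. Sensitivity, stage or other protocol differences might be responsible, so the size matching and shared hybridization are the parts to protect.

Copy the working fluorescence procedure whole: mouse anti-DIG, goat anti-mouse, Alexa Fluor 488 tyramide, two days in 1% Calcofluor White in ClearSee, then confocal imaging. Keep the DIG label, since a FITC version of a working probe can fail. Score only clustered granular dots that the sense control lacks.

Agree on the reading beforehand. If all three edges coincide, keep normal development for this probe, stage and preparation. If prolonged development recovers the same extra cells as fluorescence and its control stays blank, take that cheaper route. If only fluorescence reveals them, map with fluorescence.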